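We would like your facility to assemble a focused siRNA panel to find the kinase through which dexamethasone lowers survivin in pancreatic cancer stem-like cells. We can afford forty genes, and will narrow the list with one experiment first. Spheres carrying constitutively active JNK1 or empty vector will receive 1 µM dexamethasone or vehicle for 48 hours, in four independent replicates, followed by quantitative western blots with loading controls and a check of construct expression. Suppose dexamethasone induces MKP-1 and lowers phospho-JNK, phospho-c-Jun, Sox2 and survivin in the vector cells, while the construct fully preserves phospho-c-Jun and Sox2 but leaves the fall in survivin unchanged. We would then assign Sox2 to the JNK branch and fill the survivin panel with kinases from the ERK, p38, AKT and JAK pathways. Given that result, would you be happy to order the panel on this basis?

A failed rescue is informative only if the rescuing activity survived the treatment. MKP-1 can dephosphorylate JNK, including some constitutively active forms, so expression of the construct would be weak evidence alone. Here, however, phospho-c-Jun and Sox2 are fully preserved. The construct works under dexamethasone, and four quantitative replicates should reveal a large survivin rescue if they agree reasonably well.

Sustained JNK activity can also stress cells and lower survivin, perhaps hiding a benefit. Yet that stress should appear in the construct's own vehicle group, and would not readily explain an unchanged further fall with dexamethasone. Active JNK might induce extra MKP-1 and so deepen the inhibition of p38 or ERK, but this would have to match the rescue closely, and it would implicate pathways already on the list.

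The less secure step is from JNK1 to the whole JNK branch. MKP-1 remains free to inactivate endogenous JNK2 while the construct keeps c-Jun phosphorylated. The isoforms share that substrate but are not interchangeable in every role. If survivin depends on something JNK2 does, every proposed blot could look exactly as described. The panel would then omit the responsible kinase, and a knockdown that lowered survivin for another reason could take the credit.

Such hits are likely, because survivin is expressed mainly in G2 and mitosis. Depleting ERK or AKT can lower it simply by slowing division. Dexamethasone might do the same, or act through transcription without any single intervening kinase, so even a well-chosen panel may yield no mediator.

The result supports placing Sox2 downstream of JNK1 and makes the other four pathways reasonable places to search. JNK2 is not necessarily the favourite, but covering it costs very little. The facility should order the panel with two of the forty places given to JNK2 and, for comparison, JNK1, and with cell-cycle distribution measured for any hits. Confidence is fairly high that restoring JNK1 is insufficient to protect survivin, and only moderate that the answer lies among these forty genes.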